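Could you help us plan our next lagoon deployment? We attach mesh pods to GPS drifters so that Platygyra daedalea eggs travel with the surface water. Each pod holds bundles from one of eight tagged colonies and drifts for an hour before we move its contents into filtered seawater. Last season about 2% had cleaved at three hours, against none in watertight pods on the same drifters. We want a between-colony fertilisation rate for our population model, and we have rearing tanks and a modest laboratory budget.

Spend that budget on larval genotypes. Your eggs travel with their parent's sperm, and Platygyra can self, so the whole 2% could have arisen without a mate. Blank watertight pods cannot exclude this, particularly at three hours, because selfing may appear only as gametes age. Evidence on its timing and frequency is sparse, but this plan will test your own colonies.

1. Continue using one donor per pod. Clip tissue from all eight donors and their gravid neighbours, and log spawning nights and times to identify plausible mates.

2. Give every donor a watertight pod, since self-compatibility may vary. Hold some washed eggs without sperm to detect parthenogenesis.

3. Count and stage all treatments at three and six hours. The first division takes one to two hours, so two-cell embryos at the later count were fertilised around hours four to five. That is long after retrieval and points towards selfing.

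4. Move embryos into individual wells by the four-cell stage, as older ones break apart easily. After about 36 hours, genotype them and the adults at several hundred filtered SNPs.

5. Run CERVUS and COLONY with selfing permitted and each donor entered as a potential father of her own brood. Allow for genotyping error and missing fathers, validate with known crosses, and compare the assignments.

6. Confirm the calls directly. Alleles absent from the donor indicate outcrossing. Purely maternal alleles with roughly half her heterozygous loci retained indicate selfing, though sperm-triggered meiotic parthenogenesis is difficult to rule out. Retention of almost all indicates a mitotic clone.

7. Give your model total fertilisation multiplied by the outcrossed proportion. If you find no outcrossing among n larvae, use 3/n as that proportion's approximate 95% upper limit. Sixty larvae would put it near 5%, although that is optimistic if they come from only a few mothers.

Meanwhile, enter last season's 2% only as a maximum, noting that it could be entirely selfing.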